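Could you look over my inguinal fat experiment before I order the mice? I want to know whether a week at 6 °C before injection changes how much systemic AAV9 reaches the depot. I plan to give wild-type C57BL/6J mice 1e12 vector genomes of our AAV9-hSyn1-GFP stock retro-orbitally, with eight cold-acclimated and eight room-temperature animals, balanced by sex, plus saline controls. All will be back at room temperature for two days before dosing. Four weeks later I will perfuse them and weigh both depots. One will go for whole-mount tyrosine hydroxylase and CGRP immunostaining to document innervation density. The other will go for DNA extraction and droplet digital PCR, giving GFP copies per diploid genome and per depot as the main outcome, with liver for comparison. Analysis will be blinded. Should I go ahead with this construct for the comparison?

The hSyn1 promoter would be a poor choice for expressing GFP in adipocytes, but your main outcome is vector DNA. The capsid determines where the vector goes, and droplet PCR counts the GFP sequence whether or not it is transcribed. Low expression in fat may even help, because it gives the immune system less reason to clear the cells carrying it.

I did wonder whether denser innervation after cold could inflate the count. However, the sympathetic and sensory cell bodies lie in ganglia outside the depot, and that is where their persistent vector genomes should be. Any left in axons should be negligible beside those in a depot containing millions of nucleated cells. Your staining uses endogenous markers, so it does not depend on GFP either.

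There should be plenty to measure. The liver will take far more than the fat, but even at one copy per hundred diploid genomes, 60 ng of DNA represents about 10,000 genomes and gives around 100 copies. That is a counting error near 10%, probably below the variation between mice. Four weeks of clearance followed by perfusion should leave little vector in the blood, and the saline animals will reveal contamination.

Cold can change the depot's size and cell number, so copies per genome could move without any change in total vector. You have covered that by also reporting copies per depot. A gram or two of body weight difference would shift the dose per kilogram by less than 10%, and the liver will help you recognise poor injections or a general change in distribution. The two days at room temperature should let the acute cold-driven rise in blood flow subside while much of the remodelling persists, which suits your question.

What you measure at four weeks is vector delivered and retained, a reasonable endpoint for this comparison. If animals vary by 30 to 40%, eight per group should reveal a difference somewhere around 1.5-fold to twofold, though it could miss a subtle one.

I am confident the construct suits the measurement you have chosen. Go ahead and order the mice.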